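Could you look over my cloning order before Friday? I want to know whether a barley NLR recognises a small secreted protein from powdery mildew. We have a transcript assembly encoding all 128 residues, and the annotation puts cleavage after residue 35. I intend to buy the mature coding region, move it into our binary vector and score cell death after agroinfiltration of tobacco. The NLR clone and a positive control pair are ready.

Change the order to cover the whole spliced coding sequence, from start to stop. A prediction beyond about 30 residues deserves suspicion, and cutting slightly too far can make a recognised effector appear inactive. Full length alone is also a gamble, since certain effectors are detected only without their signal peptide.

Run a second predictor, such as PrediSi, and then use PCR to make deletions of 20, 25, 30 and 35 residues, plus any alternative site it proposes. To remove k residues, put a start codon before nucleotide 3k + 1. Your products will begin at nucleotides 61, 76, 91 and 106 and end at the native stop. If money is short, make the intact protein and the 25-residue deletion first.

Clone the intact gene and all deletions into the same vector. Infiltrate each with and without the NLR, beside your control pair. Accept reproducible NLR-dependent necrosis even if only one version gives it, and retest negatives in resistant and susceptible barley if feasible.

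These lengths rest on little evidence, so treat them as starting points that your comparison will check.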